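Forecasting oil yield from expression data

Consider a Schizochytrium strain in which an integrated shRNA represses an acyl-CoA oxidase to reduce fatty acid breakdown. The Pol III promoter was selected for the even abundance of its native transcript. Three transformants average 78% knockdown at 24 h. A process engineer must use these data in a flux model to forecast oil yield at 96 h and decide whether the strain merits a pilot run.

The forecast depends on how much oxidase capacity the model allows late in the run. Fixing it at 22% of the parent value credits the strain with repression it is unlikely to keep. Silencing by shRNA declines during Schizochytrium culture despite an even promoter profile, perhaps because the organism lacks the RNA-dependent RNA polymerase that amplifies the signal.

Introducing that polymerase restores roughly 20% at 96 h, and this gain can stand in for the loss. With knockdown K expressed as a fraction, use K(96) ≈ K(24) − 0.20, or K(24)/1.2 if the gain is read as relative. Here the estimate is 0.58–0.65. If capacity follows transcript abundance, the oxidase bound should therefore climb from 22% to about 35–42% of the parent value.

The correction is provisional and does not come from a fitted decay curve. Repeat the simulation with losses of 5 to 35 points, a subjective range that gives final capacities of 27–57%. If the case for a pilot run changes within that range, measure the transcript at 96 h before deciding.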